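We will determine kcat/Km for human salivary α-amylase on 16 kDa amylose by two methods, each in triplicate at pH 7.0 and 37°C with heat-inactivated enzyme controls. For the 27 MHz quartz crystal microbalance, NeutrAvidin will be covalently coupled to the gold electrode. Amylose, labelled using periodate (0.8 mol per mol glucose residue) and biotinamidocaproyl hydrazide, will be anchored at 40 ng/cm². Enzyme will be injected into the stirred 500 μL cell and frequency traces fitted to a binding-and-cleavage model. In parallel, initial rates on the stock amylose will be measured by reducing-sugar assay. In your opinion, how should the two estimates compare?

Let's draw the substrate each method sees. In the tube we have native amylose, roughly 100 glucose residues long. On the crystal we have amylose treated with 0.8 periodate per residue, enough to attack about 80 of those 100. Periodate cleaves the C2–C3 bond of rings all along the chain, so we are making a dialdehyde polymer with many possible biotin attachment points.

How much does that matter? Salivary amylase needs a run of roughly five intact residues for efficient cleavage. With complete, random oxidation, the fraction of such runs surviving is roughly 0.2 to the fifth power, or 0.03%. Even if oxidation stalls halfway along the chain's residues, we keep only about 3%. Oxidation would have to stop at a few percent to leave most sites intact, and nothing described ensures that. Our heat-inactivated controls cannot correct for a changed substrate.

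We might also worry that tethering restricts access. That could plausibly shift the estimate severalfold, especially with multipoint anchoring, but it is probably secondary to losing most cleavage sites.

So we shouldn't expect agreement. The microbalance should give a much lower apparent kcat/Km, or too little cleavage to fit reliably, and any fitted value would describe the surviving sites of oxidized amylose. The reducing-sugar assay gives the estimate for native amylose. For a fair comparison, we should biotinylate only the reducing end, without periodate, and run that same labelled material in solution alongside the stock.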